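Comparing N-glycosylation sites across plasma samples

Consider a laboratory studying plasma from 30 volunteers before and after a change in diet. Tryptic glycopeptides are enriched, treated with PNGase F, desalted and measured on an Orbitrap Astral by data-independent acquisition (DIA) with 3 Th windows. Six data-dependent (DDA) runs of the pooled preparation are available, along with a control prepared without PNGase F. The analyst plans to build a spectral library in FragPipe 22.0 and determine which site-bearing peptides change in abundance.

The PNGase F treatment determines how these data should be handled. The enzyme releases N-glycans and converts each formerly occupied asparagine to aspartate, adding 0.984 Da relative to the unmodified peptide. Search software records this as deamidation, an ordinary modification with a UniMod identifier.

Intact glycopeptides require more caution. The default glyco-N-DIA workflow in FragPipe 22.0 omits glycans without such identifiers from its library, regardless of how many runs are supplied, and a direct search of narrow-window spectra then offers greater depth. In the present samples, the N-glycans are gone and the remaining mark exports normally. The conventional library approach is appropriate, and it proceeds in five steps.

1. Search the pooled DDA files against the human proteome with decoys, using a standard peptide workflow. Include variable asparagine deamidation and methionine oxidation, together with the fixed cysteine modification used in preparation.

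2. Filter the identifications to a 1% false discovery rate and build the spectral library.

3. Define candidate sites as confidently localized deamidations within the N-glycosylation consensus motif. Search the untreated control with the same settings, and flag sites that are also deamidated there, since deamidation can occur spontaneously.

4. Quantify the DIA files against the library with DIA-NN, which FragPipe runs for this purpose. Apply a 1% precursor false discovery rate, normalize between runs and review the chromatograms of important peptides.

5. Compare log intensities within each volunteer using a paired test, and correct for multiple testing across peptides.

The resulting values describe the abundance of formerly glycosylated peptides. A change may reflect either the amount of the protein or the occupancy of the site, and separating the two requires protein measurements from unenriched plasma. The data carry no information about which glycans were attached, but the laboratory's question does not require it.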